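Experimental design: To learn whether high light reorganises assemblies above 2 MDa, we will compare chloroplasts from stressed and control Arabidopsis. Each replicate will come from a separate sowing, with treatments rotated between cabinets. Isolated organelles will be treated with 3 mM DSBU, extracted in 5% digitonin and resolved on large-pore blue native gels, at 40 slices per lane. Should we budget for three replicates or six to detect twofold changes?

Colleague's review: Confounding of treatment with growth cabinet is the standard objection, and the rotation answers it. The replicate number, though, assumes that a specimen toughened at one step can be coaxed into solution at the next. When a preservative also obstructs release, every repeat samples the same depleted remainder, and repetition cannot restore what was left behind.

DSBU has this effect on chloroplasts, probably by tying the protein-rich thylakoids together. Digitonin yields decline with dose, even at 5% detergent, so at 3 mM the slices of interest are likely to be poorly populated. Six replicates would consume 480 runs and could still report no response to light, simply because the responding assemblies never reached the gel. Substituting dodecyl maltoside would mostly add smaller complexes.

The extraction must therefore change before the study is sized. Cross-linked chloroplasts call for SDS, with the linker relied upon to keep assemblies in one piece. Fund a pilot on a few independent preparations from each light regime, include a lane without DSBU, and calculate the replicate number from the variation in iBAQ intensities above an apparent 2 MDa.

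For both pilot and main series, use 1 mM DSBU for two hours at 0.3 µg chlorophyll per µL. Extract in 1% SDS for 20 minutes at room temperature, clear, and load 20 µg chlorophyll without Coomassie. Run the large-pore gels with 0.1% SDS in place of the cathode dye.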